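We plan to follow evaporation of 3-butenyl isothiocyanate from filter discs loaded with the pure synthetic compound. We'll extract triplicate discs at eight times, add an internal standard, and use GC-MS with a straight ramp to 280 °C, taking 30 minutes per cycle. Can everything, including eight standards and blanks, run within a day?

The timing depends on whether a hot separation could create your analyte, since procedures can generate new forms from susceptible molecules. Returning copper to the enzyme SOD1, for example, can also oxidise its cysteines unnoticed.

In broccoli extracts, sulforaphane decomposes inside the column into exactly your compound, producing a broad hump just before sulforaphane. Those samples need the oven held at 150 °C until it elutes, which lengthens each run.

But that artifact needs sulforaphane as its source, and your discs carry only synthetic 3-butenyl isothiocyanate. Keep the straight ramp and integrate the normal peak. Your 24 extracts and eight other injections will take 16 hours, so book the single day.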